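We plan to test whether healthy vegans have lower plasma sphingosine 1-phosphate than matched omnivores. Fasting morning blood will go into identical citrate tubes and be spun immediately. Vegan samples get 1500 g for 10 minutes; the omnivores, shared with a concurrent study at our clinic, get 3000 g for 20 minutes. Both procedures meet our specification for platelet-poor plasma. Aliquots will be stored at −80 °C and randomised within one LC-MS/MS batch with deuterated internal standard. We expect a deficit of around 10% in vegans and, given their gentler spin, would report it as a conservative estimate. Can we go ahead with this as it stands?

I can call the deficit conservative only if the processing difference raises vegan values relative to omnivore values. The argument for that is reasonable: platelets contain S1P, a gentler spin leaves more behind, and freezing releases their contents into the sample. But both procedures meet the platelet-poor specification, which limits that contribution. I can't assume it dominates everything else.

Red cells are a major source of plasma S1P and keep exporting it to albumin and HDL after collection. The omnivore samples spend ten more minutes in the tube with their cells, at twice the force. Packing limits exchange, but the harder, longer spin could also add slight haemolysis, warming or platelet activation, which citrate does not wholly prevent. Any S1P released stays in the plasma after the cells are pelleted, so a low platelet count would not reveal it. These effects would raise omnivore values and mimic a vegan deficit, though not every lab finds higher S1P after a harder spin. I don't know their size, but a few percent would matter against an expected 10%.

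Fasting morning collection handles timing, and plausible haematocrit differences would change citrate dilution by only about 1% or less. Randomisation and the deuterated standard handle analytical drift and recovery, but cannot correct S1P that entered before extraction. Nor can I adjust statistically, because spin and diet coincide completely.

I wouldn't go ahead as it stands, since the bias could run either way and might create part of the expected result. The omnivore protocol is fixed by the other study, so I would spin the vegan samples at 3000 g for 20 minutes too, in the same centrifuge at the same temperature.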